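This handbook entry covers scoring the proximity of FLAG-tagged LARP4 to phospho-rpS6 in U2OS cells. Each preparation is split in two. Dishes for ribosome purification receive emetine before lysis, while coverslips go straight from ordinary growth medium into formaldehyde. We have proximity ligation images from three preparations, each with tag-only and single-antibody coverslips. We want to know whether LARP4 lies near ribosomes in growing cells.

1. Compare dots per cell with the tag-only control, and read a reproducible excess as proximity in the usual way. Counts can mislead when living cells receive emetine or strong, prolonged cycloheximide before fixation. Those treatments can lower a regulator's ribosomal signal while raising eIF2α phosphorylation, a marker of initiation arrest. Here, emetine went only into the purification dishes. The imaged cells never met an inhibitor, so they need no drug titration or eIF2α blot.

2. Check that all images within a preparation share the same acquisition settings. A longer exposure reveals fainter dots and can create a difference between otherwise identical coverslips.

3. Outline the cells and count dots using one size and intensity threshold, with sample names hidden. Exclude cells cut by the image edge, because their counts are incomplete.

4. Inspect the single-antibody coverslips. They should be nearly blank, since a true dot requires both primary antibodies. If they are crowded, improve blocking or antibody dilution and stain again.

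5. Confirm that the tag-only control and tagged LARP4 are expressed at comparable levels. Chance encounters increase with epitope abundance, so a weakly expressed control understates background.

6. For each preparation, calculate specific signal as mean LARP4 dots per cell minus mean tag-only dots per cell. Subtracting within a preparation accounts for that day's background staining.

7. Report all three differences with their mean and spread. The preparation is the replicate, because cells on one coverslip share their handling.

If the excess is consistent, conclude that LARP4 lies near phospho-rpS6 under these growth conditions, although proximity does not establish direct binding. Fixation alone can capture such an association, so there is no reason to repeat the imaging with a stabilizing drug.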